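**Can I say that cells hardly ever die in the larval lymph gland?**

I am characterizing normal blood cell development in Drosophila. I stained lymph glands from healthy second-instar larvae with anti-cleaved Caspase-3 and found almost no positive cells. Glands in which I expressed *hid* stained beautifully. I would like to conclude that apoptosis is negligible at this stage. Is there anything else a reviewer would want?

**Best answer**

Most people would dissect more glands and point to the *hid* control. Neither settles this. More samples cannot correct a marker's blind spot, and detecting forced death does not demonstrate sensitivity to normal death.

In larval eye discs, that antibody can detect induced apoptosis yet miss dying progenitors ahead of the furrow that anti-cleaved Dcp-1 reveals. Even there, the evidence is slim, and some labs get nearly blank Dcp-1 staining without a known explanation. You need to test whether it makes any difference in your tissue.

Stain healthy sibling glands with each antibody separately, as both are rabbit antibodies. Try Dcp-1 (Asp216) at 1:200. Take confocal stacks, project them and outline the same anatomical region in each gland. Divide positive pixels by all pixels in that region, keeping the settings and threshold fixed for each marker. If labeling appears, see whether combined *reaper*, *hid* and *grim* knockdown removes it.

Should both come back nearly empty, report that these two markers detected little under your conditions. That still leaves room for undetected death.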